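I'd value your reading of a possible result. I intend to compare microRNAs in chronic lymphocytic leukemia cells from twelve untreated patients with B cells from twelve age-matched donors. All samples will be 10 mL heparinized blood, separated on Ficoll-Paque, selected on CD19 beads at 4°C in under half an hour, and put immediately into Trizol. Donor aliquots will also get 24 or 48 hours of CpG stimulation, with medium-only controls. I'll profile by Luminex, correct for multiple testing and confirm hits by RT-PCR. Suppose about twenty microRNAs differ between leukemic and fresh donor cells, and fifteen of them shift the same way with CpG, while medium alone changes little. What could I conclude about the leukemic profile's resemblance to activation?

Handling is the first thing I'd consider, since CD19 binding or culture could itself alter B cells. Your selection is brief, cold and shared by both groups, leaving little opportunity for mature microRNA levels to change. The quiet medium-only controls also show that culture doesn't explain the CpG response.

Cell composition is another possibility, because donor B cells are a mixture of naive and memory cells, whereas the leukemia is a clone. That could explain some of the twenty differences. It would have to mimic most of the CpG response to explain the overlap, though, and you induce that response within the same donors' cells. Even then, the resemblance would be real, with only its origin in question.

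Provided the fifteen are real shifts against the medium controls and hold up by RT-PCR, you can conclude that about three quarters of the microRNAs distinguishing these leukemic cells from fresh donor B cells change as they do on CpG activation. That supports a substantially activation-like profile. It doesn't show that TLR9 signaling drives it in patients, since other stimuli can produce overlapping changes. The remaining five are candidates for leukemia-associated changes, although they could reflect other stimuli or B cell subsets.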